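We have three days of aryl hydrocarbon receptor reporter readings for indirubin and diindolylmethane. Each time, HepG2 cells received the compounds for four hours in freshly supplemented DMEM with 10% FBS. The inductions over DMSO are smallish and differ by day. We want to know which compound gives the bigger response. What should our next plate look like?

Each reading reflects receptor activation by both your compound and the medium. Even unilluminated DMEM can contribute around two to three hundred times the PBS signal, of which FBS cancels an unpredictable share, from about a third to virtually all. That can flatten and scatter your ratios.

Next time, rinse, then dose for four hours in calcium- and magnesium-free PBS and, separately, in pure adult human serum. Check attachment and calculate treated signal over same-fluid DMSO signal. Report both comparisons, as they may favor opposite compounds. Evidence on background size is sparse, so keep some DMSO wells in medium for comparison.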